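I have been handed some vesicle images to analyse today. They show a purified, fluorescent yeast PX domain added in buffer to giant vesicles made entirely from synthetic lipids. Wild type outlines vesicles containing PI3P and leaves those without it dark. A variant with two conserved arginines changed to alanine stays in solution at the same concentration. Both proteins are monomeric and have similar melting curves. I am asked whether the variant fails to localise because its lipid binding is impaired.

A bright rim appears when something in the membrane holds the domain there. In cells, that could be a lipid or a protein, and a double mutant can lose both contacts. TKS5 does: R42A removes detectable lipid binding but little recruitment, while R93A removes MT1-MMP association and recruitment but little lipid binding. There I would need single mutants and partner tests.

These vesicles contain only lipids, however, so there is no partner to lose. I will compare background-subtracted rim intensities as usual and report that the paired substitutions impair binding to PI3P membranes.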